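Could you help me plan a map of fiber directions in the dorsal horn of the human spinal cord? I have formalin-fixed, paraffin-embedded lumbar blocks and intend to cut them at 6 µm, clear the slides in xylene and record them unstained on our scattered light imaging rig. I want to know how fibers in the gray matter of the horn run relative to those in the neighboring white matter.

Move your first scan ahead of the xylene. In some 5 µm human brain sections at least, gray and white matter both yield orientations in paraffin, whereas only white matter does once the unstained section is dewaxed. Your tissue and thickness differ, so the dorsal horn needs its own check.

Begin by scanning a spare section in wax. It will be far brighter than a cleared slide, so shorten the exposure until nothing saturates. One camera and lamp works at 7 ms for waxed sections and 125 ms for others, but find your own values.

Then dewax that section, reset the exposure and scan the same field. Look within the horn for distinct pairs of scattering peaks whose directions agree between neighboring pixels and do not track knife marks. Good signal in the white matter cannot answer this question.

You can stain and rescan afterward. In brain, hematoxylin and eosin or Luxol fast blue restores gray matter orientations, though possibly only in part.

Until you know the horn's signal survives clearing, scan every lumbar section in paraffin.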